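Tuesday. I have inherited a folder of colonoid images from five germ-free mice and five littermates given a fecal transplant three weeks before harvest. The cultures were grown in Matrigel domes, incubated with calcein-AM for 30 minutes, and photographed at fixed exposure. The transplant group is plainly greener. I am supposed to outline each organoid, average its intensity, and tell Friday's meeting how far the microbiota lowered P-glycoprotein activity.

That green appears only after esterases cleave calcein-AM. Colonization can strongly induce carboxylesterases alongside P-glycoprotein, so these colonoids could be brighter while pumping more. They also pump inward, keeping exported dye inside my outlines. I cannot even give Friday's meeting a direction.

I will report the intensities and say that they cannot separate hydrolysis from efflux. Esterase induction is unproven here, so I will check lysate hydrolysis rates. To compare pumping, I need intact monolayers on inserts, with rhodamine 123 transport measured both ways, with and without tariquidar.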